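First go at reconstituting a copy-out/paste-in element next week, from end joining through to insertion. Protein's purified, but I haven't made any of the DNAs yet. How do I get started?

Make the DNAs first, and test joining and insertion separately. Cloning may take all of next week.

1. Build a donor with both ends, about 100 bp each, and native flanks around a marker, omitting the transposase gene. Linearise it in the backbone before adding protein, since supercoiling can suppress joining. Enzymes may differ, so run uncut donor alongside.
2. Order a preformed junction with the native spacer, to test insertion independently.
3. Choose a target plasmid with a different resistance. Keep it supercoiled, which can favour insertion.

Start with 20 µl containing 10 nM donor, 0.1 to 1 µM protein, 25 mM HEPES pH 7.5, 100 mM NaCl, 1 mM DTT and 5 mM Mg or Mn, for two hours at 30 °C. Detect joining with outward-facing primers, include no-protein controls, and sequence the product.

Expect a figure-eight intermediate, because copying out the circle needs host replication. Keep junction DNA away from your PCR bench.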